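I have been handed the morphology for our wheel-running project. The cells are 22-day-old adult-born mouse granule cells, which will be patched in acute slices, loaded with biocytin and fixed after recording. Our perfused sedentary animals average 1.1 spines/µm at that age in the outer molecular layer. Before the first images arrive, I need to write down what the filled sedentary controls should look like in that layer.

My instinct is to guess higher, since fills are bright and CA1 gains spines after slicing. But those are different, unpatched neurons. Young granule cells handled like mine can come out nearly half lower despite excellent labeling. I will therefore predict 1.1 × 0.56, or about 0.6 spines/µm. That factor is tentative, so I will check it by dividing our pilot's filled mean by the perfused mean. Runners should drop by a similar proportion, so I will compare them only with filled controls and use the ratio when comparing preparations.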